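See a significant test for intensified selection on a gene across the seals, and you might think that it holds for every seal. But the test fits one value to all lineages, and one family can dominate while selection relaxes in another. You must test them separately. A shared figure conceals disagreement among its contributors.

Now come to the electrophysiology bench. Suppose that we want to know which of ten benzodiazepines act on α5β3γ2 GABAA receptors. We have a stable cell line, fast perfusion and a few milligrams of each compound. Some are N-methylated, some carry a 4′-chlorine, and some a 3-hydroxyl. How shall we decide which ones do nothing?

Think of the receptor as the whole group, and its binding sites as the families. The electrode gives one answer for all of them. If the classical benzodiazepine site raises the current while another site lowers it, we may see a flat line and cross off a real modulator. At α1β2γ2, limited evidence suggests that some 4′-chloro compounds do this. Whether they do at our subtype needs testing.

We can't relabel sites on a computer as we can branches, so we silence one with flumazenil. Take every flat compound through 1–3000 nM again, with 3 µM flumazenil present and GABA near EC10. Run at least four independent experiments, corrected against time-matched controls. Your baseline is now GABA plus flumazenil. If the current falls progressively below it, you have uncovered inhibition that potentiation was probably masking.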